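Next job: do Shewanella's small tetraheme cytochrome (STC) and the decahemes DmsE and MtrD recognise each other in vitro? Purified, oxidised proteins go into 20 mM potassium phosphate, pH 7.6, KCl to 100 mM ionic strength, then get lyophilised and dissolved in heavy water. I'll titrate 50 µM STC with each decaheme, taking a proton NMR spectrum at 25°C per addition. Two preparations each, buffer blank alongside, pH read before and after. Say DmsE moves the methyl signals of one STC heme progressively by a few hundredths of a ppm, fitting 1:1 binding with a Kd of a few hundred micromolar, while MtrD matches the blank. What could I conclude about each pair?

Signals that move progressively along a binding curve indicate fast exchange between free and bound STC. A few hundredths of a ppm is reasonable for a transient cytochrome complex, and the blank and pH readings cover dilution and pH drift.

Could freeze-drying have left me titrating damaged proteins? A substantial fraction would have to stay misfolded after redissolving. That is unlikely for these c-type cytochromes, whose hemes are covalently attached and which generally tolerate this routine way of exchanging into heavy water. It would also be conspicuous. The paramagnetically shifted methyl signals of oxidised hemes are very sensitive to ligation and folding, so damage would give displaced, missing or extra peaks, dwarfing the binding shifts in the spectra I am already collecting. A saturable change at one heme in two preparations also fits a defined docking surface. I see no reason to change the preparation.

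For MtrD, matching the blank means that no STC heme senses a partner over the concentrations tested. Docking close enough for efficient electron transfer should perturb at least one, although much weaker binding would escape detection.

I could conclude that oxidised STC and DmsE recognise each other in vitro, forming a weak, transient complex consistent with 1:1 binding and a Kd of a few hundred micromolar, with contact probably near the affected heme. STC and MtrD show no detectable interaction under the same conditions.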